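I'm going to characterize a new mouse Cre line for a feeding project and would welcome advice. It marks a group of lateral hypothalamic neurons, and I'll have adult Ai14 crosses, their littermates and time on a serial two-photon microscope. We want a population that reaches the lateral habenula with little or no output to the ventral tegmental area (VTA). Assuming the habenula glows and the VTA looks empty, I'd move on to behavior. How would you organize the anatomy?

Use the cross to describe the habenular labeling, but give the VTA its own experiment. A reporter can fill one pathway and leave another blank even though a Cre-dependent virus labels axons there. That observation comes from cortical neurons and may or may not carry over to your line, but your project depends on the absence, and a glowing habenula cannot establish it.

1. In Cre-positive Ai14 adults, slowly inject AAV2-CAG-Flex-ArchT-GFP into one lateral hypothalamus. Choose a titer, begin with 200 nL, and hold the pipette still for five minutes afterward. Give a Cre-negative littermate exactly the same treatment.

2. Vary the site between mice to cover the front, middle and back of the cell group. Include some large injections with strong expression, since a small one could miss the cells that matter. Chart where each spreads, especially into neighboring Cre-positive groups.

3. Wait three to four weeks, perfuse with 4% formaldehyde, and leave the brains in fixative for 24 hours.

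4. Set your microscope to 910 nm and collect a plane every 50 μm with 1 μm pixels.

5. Follow the medial forebrain bundle, and then go through the VTA itself on both sides, whatever the bundle looks like. You can find branches in a target without ever spotting the fibers that lead there.

6. Before believing any green axon, confirm that the virally labeled cell bodies contain tdTomato and that the Cre-negative brain has no GFP. If either check fails, dilute the virus and run the injections again.

Until those results are in, have your notes say "no labeled VTA axons were detected with Ai14" in place of "little or no output." If specific labeling reveals VTA branches, design the behavioral work around a population with both outputs. If well-filled brains reveal none, record the VTA projection as "not detected," list the sites and injection sizes, and proceed to the feeding experiments.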